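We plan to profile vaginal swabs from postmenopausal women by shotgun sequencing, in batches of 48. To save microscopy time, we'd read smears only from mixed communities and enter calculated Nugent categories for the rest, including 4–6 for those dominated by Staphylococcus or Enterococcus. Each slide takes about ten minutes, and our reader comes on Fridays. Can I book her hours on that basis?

Your timetable depends on replacing a measurement with an inference, in specimens outside the scale's original scope. Such inferences can be consistently wrong, and skipping the measurement removes your chance of noticing.

The exposed entries are those calculated 4–6s. Shotgun profiles, like 16S profiles, give proportions, while the reader counts cells. I suspect you would overstate the intermediate category.

In nonpregnant women of reproductive age, communities dominated by Enterococcus or Staphylococcus on 16S most often score 0–3, although the rules point to 4–6. Having few Lactobacillus reads doesn't reliably elevate the result. Because the cause is unknown, I can't promise that this carries over to your platform or to women after menopause.

Book time for an initial blinded comparison covering every subtype you hoped to skip, including all slides from these two rare groups. That adds an hour for every six slides. Match your taxon names to a fixed reference, inspect poor matches, and tabulate scores separately by subtype, counting women. The table should show whether low scores predominate in your population too. Reduce her hours only for subtypes whose observed scores prove consistent.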